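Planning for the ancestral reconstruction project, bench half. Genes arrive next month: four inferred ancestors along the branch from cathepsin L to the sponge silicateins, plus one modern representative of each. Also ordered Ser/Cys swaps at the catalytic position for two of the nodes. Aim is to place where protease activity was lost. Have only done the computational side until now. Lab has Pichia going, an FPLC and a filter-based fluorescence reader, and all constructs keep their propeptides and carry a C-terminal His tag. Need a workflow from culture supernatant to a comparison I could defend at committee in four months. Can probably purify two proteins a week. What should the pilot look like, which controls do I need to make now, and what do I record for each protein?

Pilot the two modern proteins first, since cathepsin L establishes your assay and silicatein may be difficult to express. Order a catalytic Cys-to-Ala cathepsin L now, make an empty-vector strain, and practise with commercial cathepsin L, Z-Phe-Arg-AMC and E-64. Check for filters near 360/460 nm.

Screen six clones each over 72 hours of induction, then grow 250 to 500 mL. Exchange supernatant into pH 7.5 binding buffer, then run nickel affinity and gel filtration. Keep separate resin for inactive variants, because carryover mimics activity.

Follow activation at pH 4 by gel. Sample within the first few minutes too and assay immediately, since active forms can digest themselves. Serine variants will probably need pepsin, so include pepsin-only controls and stop with pepstatin. Assay at pH 5.5 with 5 mM DTT, 1 mM EDTA and 1 to 50 µM substrate. Test fluorescent casein too, to distinguish lost activity from changed specificity.

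Record yield, purity, monomer fraction, processing, melting temperature if available, E-64-titrated active fraction, and kcat/Km or a detection limit. A negative only counts if the protein is folded and mature. A Ser-to-Cys swap might be active yet bind E-64 poorly, so judge rescue against its identically treated serine parent. If it won't titrate, report apparent kcat/Km using total mature protein.

Your eight proteins plus the dead control, prepared twice, need nine weeks, leaving little slack after delivery and strain construction. Transform everything together, purify each once, then repeat the nodes flanking the loss first. Order alternative reconstructions of those nodes promptly, as your committee will ask about ambiguous residues.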